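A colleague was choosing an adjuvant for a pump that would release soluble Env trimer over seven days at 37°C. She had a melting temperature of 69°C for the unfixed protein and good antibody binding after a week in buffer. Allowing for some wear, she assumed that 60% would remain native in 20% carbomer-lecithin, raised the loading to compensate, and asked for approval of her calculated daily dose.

The dose calculation should wait, because its retention figure could be wrong in kind. Carbomer-lecithin at body temperature can leave no detectable binding by the third day, even when a trimer is stable in buffer. The CD4-binding site is lost along with the apex. For over half the week, her pump might deliver no recognizable trimer, and heavier loading is no dependable remedy.

She should incubate the real reservoir mixture and test it at 0, 2, 6, 12, 24, 48 and 72 hours, continuing if signal survives. Each antibody's response, within the linear range, should be divided by its untreated starting value, with native gels confirming integrity. She can then estimate each day's native dose as the mass released multiplied by that day's quaternary-antibody retention fraction.

Saponin complexes, which keep roughly half the binding for a week, and glutaraldehyde-fixed trimer are sensible alternatives to test alongside. The evidence covers few trimers and concerns decay in vitro, so it cannot establish whether the animals will respond.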